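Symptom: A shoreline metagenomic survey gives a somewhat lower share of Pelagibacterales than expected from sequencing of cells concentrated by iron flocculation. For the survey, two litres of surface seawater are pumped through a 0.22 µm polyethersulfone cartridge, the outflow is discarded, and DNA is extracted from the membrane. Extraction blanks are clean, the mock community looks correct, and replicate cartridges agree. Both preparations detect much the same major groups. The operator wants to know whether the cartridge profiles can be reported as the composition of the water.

Likely cause: Part of the community is leaving in the outflow. Expect about a tenth of coastal prokaryotes to pass, roughly 9-15% with polyethersulfone, although other membrane materials differ. These cells are smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Replicates share the loss, so their agreement cannot reveal it.

Check: Save the outflow from a normal two-litre run. Count it and the unfiltered water by flow cytometry, with a threshold that includes dim cells and without subtracting the outflow as a blank. Divide the outflow count by the unfiltered count to obtain the passage fraction, f. Repeat for each water batch, since the typical range comes from only a little coastal evidence.

Remedy: Collect the outflow's cells on a 0.1 µm filter and sequence them separately. Approximate each taxon's overall share as (1 − f) × its cartridge share + f × its outflow share, remembering that some bacteria escape even this filter.

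Reporting: Label existing profiles as the fraction retained at 0.22 µm. Their lists of abundant taxa are probably sound, but their relative abundances underrepresent small cells.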